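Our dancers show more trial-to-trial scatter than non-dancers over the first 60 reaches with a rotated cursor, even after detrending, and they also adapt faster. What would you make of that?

My best bet is that the dancers are trying out aiming strategies. Deliberate re-aiming produces big jumps between reaches and reduces error quickly, so it would explain both findings without variability itself helping learning.

Look at baseline first. If the groups match there, and the extra scatter fades as performance levels off, strategy is likely, especially if the dancers' reaction times rise at rotation onset. If they are already more variable, particularly without feedback, they may have more planning noise, which in theory favours faster learning, though the evidence is mixed.

Faster learning can also create scatter. Larger corrections pass more noise into the next reach, and a smooth trend fits steep or abrupt learning poorly. Planning noise also appears to grow with the fast component of adaptation, which may include re-aiming, so people who rely more on it would scatter more early on. Plot individual curves, then simulate learners with identical noise but your two learning rates and detrend them the same way to see how much of the gap appears. If some remains, try a two-rate model whose fast-state noise grows with that state's size, using the same scaling for both groups. With several targets, remove each target's bias too.

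Next time, interleave a few no-cursor reaches, telling people to drop any strategy and aim straight at the target. Similar aftereffects despite better compensation would put the dancers' advantage in aiming. Aim reports give finer detail, but can encourage strategies. If the result is ambiguous, an error clamp tests implicit learning directly.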